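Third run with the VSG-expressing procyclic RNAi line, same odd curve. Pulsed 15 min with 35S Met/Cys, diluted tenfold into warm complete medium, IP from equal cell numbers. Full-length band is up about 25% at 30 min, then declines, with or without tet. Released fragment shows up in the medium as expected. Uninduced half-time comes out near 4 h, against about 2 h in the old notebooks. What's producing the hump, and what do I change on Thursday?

Your chase is probably leaking. A tenfold dilution leaves all the 35S in the culture, and in some VSG-expressing procyclic RNAi lines incorporation continues for up to 30 min. That masks early loss and makes your zero too low, giving both a hump and a longer apparent half-time, regardless of tet. Add cycloheximide at the start of the chase. The label may already be inside the cells, so washing alone may not be enough.

On Thursday I would do this:

1. Put cycloheximide in the 27°C chase medium beforehand and add nine volumes to end the pulse. Try 10 and 100 µg/mL final, and keep the lowest dose that stops incorporation. Treat induced and uninduced cultures identically.
2. Split the pulse to include your old dilution. For a drug-free alternative, spin at about 1,000 g for 3 to 5 min, wash once and resuspend in warm complete medium with 5 mM extra methionine and 1 mM fresh cysteine. Check the old notebooks for a step that has since dropped out.
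3. Chill the zero immediately, then sample at 10, 20, 30, 60, 120, 240 and 360 min. IP both cells and medium. Full-length plus released VSG should stay roughly constant.
4. Measure TCA-precipitable counts in each lysate. A rise that disappears with cycloheximide confirms the leak. If you have leftover lysates, you can look for that rise today.
5. Keep the drug throughout future chases unless totals stay flat without it. It may disturb trafficking, so compare the later decay rates with and without it.

If total counts are flat and the hump survives cycloheximide, you are probably recovering newly made VSG poorly, most likely because the antibody prefers the folded protein. Boil the lysate in 1% SDS, dilute tenfold into Triton buffer, and use a polyclonal that recognizes denatured VSG. Also check that your quantification box includes any immature form running just below the main band, since its maturation would look like a gain.

Fitting from the peak onward is only a rough fallback, since transport is already under way by then. Check any fit against the appearance of the released fragment. If a clean chase still gives 4 h, thaw an early stock and use tet-free serum, because leaky RNAi or drift in the line could be slowing your uninduced control.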